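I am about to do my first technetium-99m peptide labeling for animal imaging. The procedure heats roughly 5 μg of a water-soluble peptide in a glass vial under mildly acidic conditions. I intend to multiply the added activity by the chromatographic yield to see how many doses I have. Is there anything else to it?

Yes, measure what comes out. The glass can keep over 80% even of a water-soluble tracer, and chromatography only describes the liquid. My bet is that a limited set of spots on the wall grabs much of the little peptide present.

In a practice run, count the drawn liquid and the emptied vial. Recovery is decay-corrected drawn activity over starting activity. If it is poor, my first try would be silanized glass and about 15 μg, checking by biodistribution that the extra peptide suits your tracer. If it is high, keep your recipe.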